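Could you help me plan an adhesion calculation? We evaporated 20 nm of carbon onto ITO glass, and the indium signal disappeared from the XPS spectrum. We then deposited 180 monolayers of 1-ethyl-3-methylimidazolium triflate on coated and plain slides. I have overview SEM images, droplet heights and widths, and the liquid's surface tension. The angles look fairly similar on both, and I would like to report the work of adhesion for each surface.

Ordinarily you would convert those angles directly into adhesion, but that assumes the carbon stayed put. Your triflate can displace such a coating by about 100 monolayers, whatever XPS showed earlier. The angles may match because both samples now expose ITO.

Reimage between the droplets at around 50,000×, looking for ITO grains and withdrawn carbon, and use AFM to look for coating-height steps. If you find them, describe your values as apparent angles on an altered surface. Prepare new pairs at 25, 50, and 75 monolayers, inspect again, and calculate adhesion only at a matched dose without damage.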